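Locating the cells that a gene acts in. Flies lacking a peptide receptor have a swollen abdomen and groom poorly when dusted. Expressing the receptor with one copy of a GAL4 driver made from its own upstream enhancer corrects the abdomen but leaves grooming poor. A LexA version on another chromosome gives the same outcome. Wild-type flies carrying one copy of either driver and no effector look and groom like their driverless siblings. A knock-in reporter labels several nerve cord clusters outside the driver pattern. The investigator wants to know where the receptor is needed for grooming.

The natural reading is that grooming needs the receptor in cells that the drivers miss. That reading is unsafe when an extra copy of a gene's enhancer disturbs the behavior by itself, since every construct containing the fragment may then conceal a successful rescue. The sign of such interference is a defect in otherwise normal animals carrying only the driver. Here those animals groom normally, with either construct and at the dose used for rescue. The investigator should therefore proceed with ordinary mapping.

List the clusters marked by the knock-in reporter but not by the drivers. Choose lines that cover them, and express the receptor in the mutant with each line, both separately and together with the original driver. Include the usual driver-only and effector-only controls in a matched background. Where grooming returns, knock the receptor down with that line in normal flies and ask whether the defect appears.

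If wider coverage does not help, examine the timing and level of expression, the isoform supplied, and the genetic background. The original drivers can stay in use throughout.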